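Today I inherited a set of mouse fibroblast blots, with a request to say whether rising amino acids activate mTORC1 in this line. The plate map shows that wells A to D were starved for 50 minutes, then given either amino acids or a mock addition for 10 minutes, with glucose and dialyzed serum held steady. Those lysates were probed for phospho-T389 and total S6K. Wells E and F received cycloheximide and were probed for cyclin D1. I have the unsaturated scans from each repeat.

I should make the standard comparison of refed and starved wells and read it as an amino acid response.

The cycloheximide on the map did make me check which lysate was which. Had it been used to build up amino acids in the S6K samples, it would also have halted replacement of NPRL2, part of the GATOR1 brake on mTORC1. That protein halves in roughly 15 minutes, at least in its tagged, overexpressed form, and its disappearance might inflate the signal. I would then want either direct add-back or an NPRL2 time course.

But the drug went only into E and F, which contribute nothing to my comparison. Wells A to D already are a direct add-back, with no translation inhibitor present.

So I will subtract background, divide phospho-T389 by total S6K in each lane, and compare refed with mock within each repeat. If the ratio is consistently higher after refeeding, I will write that amino acids activate mTORC1 in these fibroblasts. No additional blot is needed.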